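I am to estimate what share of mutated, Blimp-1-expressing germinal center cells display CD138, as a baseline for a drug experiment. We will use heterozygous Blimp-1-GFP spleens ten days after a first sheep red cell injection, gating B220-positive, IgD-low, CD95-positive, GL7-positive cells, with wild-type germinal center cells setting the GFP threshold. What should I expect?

Autofluorescence is the usual worry with dim GFP, but the wild-type control covers that.

What bothers me is that admission depends on a trait of the typical member. Such rules remove unusual members selectively, leaving survivors that look too uniform. Blots trimmed to claudin-23's expected size can likewise lose the native protein, which may run much higher, probably as an assembly.

My unusual members are the maturing cells, which appear to lose GL7 as Blimp-1 rises. Since CD138 appears mainly on GFP-bright cells, I expect an underestimate, of unknown size.

I will gate without GL7, then plot it against GFP. I'll count GL7-positive cells whether dim or bright, and add the bright cells with little or no GL7, which are also mutated. GL7-negative dim cells stay out, being mostly germline on limited evidence, as do conventional B220-intermediate plasma cells. Before calculating the share, I'll sequence a few cells from each included and excluded fraction.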